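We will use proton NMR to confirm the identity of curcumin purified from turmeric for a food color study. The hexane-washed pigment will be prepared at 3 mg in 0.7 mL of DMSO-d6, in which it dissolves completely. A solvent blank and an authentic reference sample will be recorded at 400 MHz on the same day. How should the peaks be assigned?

Repeated extraction is needed when a pigment such as neuromelanin stays mostly solid, allowing a minor soluble component to dominate its first extract. This sample dissolves completely, so one solution represents the whole powder and ordinary purity checks suffice. We will reference residual DMSO to 2.50 ppm, mark water and blank peaks, and check for hexane and related curcuminoids. Shifts, couplings and integrals will then be compared with the authentic sample. If they match, we will accept the identity and assign directly from this spectrum.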